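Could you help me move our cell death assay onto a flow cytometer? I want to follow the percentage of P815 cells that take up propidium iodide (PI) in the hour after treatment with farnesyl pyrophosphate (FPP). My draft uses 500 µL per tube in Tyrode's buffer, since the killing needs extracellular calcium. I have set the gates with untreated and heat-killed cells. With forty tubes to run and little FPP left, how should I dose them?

Give the cells FPP in calcium-free saline for 10 minutes, and only then start the reaction with 2 mM CaCl₂. FPP can precipitate in Tyrode's buffer, which already contains calcium, so some probably never reaches the cells. Budget roughly 10 µg/mL for detectable death with calcium added last, against 30–60 µg/mL for your draft.

Wash the cells twice in calcium-free PBS and put 500,000 per tube in 400 µL of 0.9% NaCl with 2.5 µg/mL PI. Take a baseline from a spare tube. Mix in 100 µL of 5× FPP in saline, wait 10 minutes, then mix in 10 µL of 100 mM CaCl₂. Sample at fixed times over the next hour, staggering the tubes so that each gets the same delay.

These doses are a guide from plate assays, so first titrate 6, 9, 12, 18 and 30 µg/mL, with FPP-only and calcium-only controls. Also try both addition orders in saline. The two buffers differ in more than calcium, so order is a likely but unproven cause of the saving.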